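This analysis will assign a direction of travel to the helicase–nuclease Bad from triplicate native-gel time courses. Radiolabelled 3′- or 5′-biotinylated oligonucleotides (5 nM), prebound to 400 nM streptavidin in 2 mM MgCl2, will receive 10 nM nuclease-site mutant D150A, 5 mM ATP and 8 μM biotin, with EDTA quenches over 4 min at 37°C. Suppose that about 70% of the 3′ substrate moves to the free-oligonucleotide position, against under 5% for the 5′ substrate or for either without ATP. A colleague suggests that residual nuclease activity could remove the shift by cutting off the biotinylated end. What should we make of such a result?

A motor moving along single-stranded DNA pushes streptavidin off the end towards which it travels, so selective release from the 3′ end points to 5′→3′ movement. If that assignment proved wrong despite clean controls, the weak step would be identifying the fast band. A native gel may not distinguish intact oligonucleotide from one missing its biotin and a few nucleotides, and the no-ATP control excludes only ATP-independent cutting.

Cleavage would, however, have to meet several conditions together. An enzyme mutated in its nuclease site would need to cut about 3.5 nM DNA within four minutes at only 10 nM protein, do so only with ATP, and cut close enough to the 3′ end to leave an apparently full-length product. It would also have to release almost no labelled fragments from the 5′ substrate. Cuts farther inside would give faster bands or a smear. Trace activity is possible, but this combination is unlikely to explain 70% conversion. A denaturing gel of the products would check it directly, although the interpretation need not wait for one.

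Rebinding could in principle hide release from the 5′ end, but 8 μM biotin exceeds the at most 1.6 μM streptavidin sites fivefold and the DNA 1,600-fold, so trapping is ample.

The result should be read as ATP-driven displacement of streptavidin, showing that Bad translocates 5′→3′ on single-stranded DNA.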